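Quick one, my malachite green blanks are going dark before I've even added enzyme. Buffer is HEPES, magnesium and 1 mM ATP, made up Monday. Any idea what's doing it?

My best bet is free phosphate from the ATP, either present in the stock or released since Monday. Just 1% hydrolysis of 1 mM ATP gives 10 µM phosphate, which is plenty to colour a blank. Make the buffer without ATP and add it on the day from a neutralised, high purity stock kept in frozen aliquots. ATP is fairly stable in clean, cold buffer, so a big rise over a few days suggests warm storage or microbial or phosphatase contamination.

The next possibility is ATP hydrolysing in the acidic detection reagent, which gives a blank that keeps darkening as it sits. Add sodium citrate about a minute after the dye, typically to around 3% final, or use your kit's stabiliser, then read every well at the same interval. Otherwise, suspect phosphate from dishwashing detergent, the water or a pH probe that has been in phosphate buffer. Fresh water and disposable plastic usually cure that.

To tell them apart, add reagent to water, fresh buffer without ATP, fresh buffer with fresh ATP, and Monday's mix. Read at about 620 nm straight away and over 30 minutes, alongside phosphate standards. Dark water implicates the water, plate or reagent, and dark ATP-free buffer implicates the HEPES, magnesium or container. If only Monday's mix is dark, discard it. If fresh ATP is also dark from the outset, replace the stock, whereas a steady climb in both ATP wells points to acid hydrolysis.

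If the background stays too high, drop to 100 to 250 µM ATP if your enzyme's Km allows, or dilute the samples before detection. Should you need millimolar ATP and your enzyme produces ADP, a pyruvate kinase and lactate dehydrogenase coupled assay avoids the phosphate problem altogether.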